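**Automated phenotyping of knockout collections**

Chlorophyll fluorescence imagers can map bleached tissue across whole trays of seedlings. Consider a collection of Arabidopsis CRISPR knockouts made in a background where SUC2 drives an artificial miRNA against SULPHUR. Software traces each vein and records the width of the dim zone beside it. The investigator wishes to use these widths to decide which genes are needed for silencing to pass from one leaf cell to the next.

Precise imaging cannot separate local spread from phloem delivery. RNA from companion cells enters the phloem mostly through primary plasmodesmata, sustaining dim zones even when secondary plasmodesmata are defective.

Express the amiRNA from epidermal ATML1 instead, making bleaching depend on secondary channels into the mesophyll. Have the software report chlorotic area divided by rosette area and flag partial regreening, then check for intact epidermal silencing. Retain knockouts with less amiRNA if their mesophyll/epidermis amiRNA ratio falls below the parent's. Support for this design is limited, so image promising knockouts with both reporters.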